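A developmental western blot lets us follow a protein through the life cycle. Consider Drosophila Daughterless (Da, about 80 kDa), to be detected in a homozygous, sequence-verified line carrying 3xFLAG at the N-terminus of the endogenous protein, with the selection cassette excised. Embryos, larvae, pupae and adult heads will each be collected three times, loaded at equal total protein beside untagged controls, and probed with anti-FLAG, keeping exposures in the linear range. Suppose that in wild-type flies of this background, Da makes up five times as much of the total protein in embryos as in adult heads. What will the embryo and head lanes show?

If this blot misled me despite clean untagged lanes, I'd look at the tag, because those controls establish band identity but can't show that tagged Da behaves like native Da. Could 3xFLAG alter transcriptional activation? It might, but I'm measuring abundance, so the change would have to feed back on Da levels or alter the tissues that contain it. Da can regulate its own expression, which provides a route. However, an equal effect at both stages would cancel, and erasing the contrast would take a fivefold stage-specific distortion.

That seems unlikely. The tag is only about 3 kDa, the gene keeps its own regulatory sequences, and the cassette is gone. Da is also essential for development and female fertility, so a maintainable homozygous line argues against a serious loss of function. I also think of embryonic yolk diluting the signal, but the fivefold figure is already expressed per total protein, which is how the lanes are loaded.

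I expect a specific band at roughly 80 to 85 kDa, perhaps migrating somewhat higher, in both tagged samples and absent from the untagged controls. It should be about five times as intense in embryos as in adult heads.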